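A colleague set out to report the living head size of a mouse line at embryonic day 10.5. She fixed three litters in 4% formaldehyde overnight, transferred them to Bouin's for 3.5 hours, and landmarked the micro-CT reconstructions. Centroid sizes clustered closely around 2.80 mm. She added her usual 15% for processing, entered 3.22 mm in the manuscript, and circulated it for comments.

Replace the 15% addition with division by 0.735, and report about 3.8 mm beside the measured 2.80 mm and the factor. Heads prepared this way may keep slightly under three quarters of their linear size, so recovering the original means adding about 36%. No allowance in the 10–20% range gets there, nor does adding back the percentage lost. The close clustering offers no reassurance, since heads that all shrink alike still agree with one another.

The manuscript should acknowledge that this factor has a narrow basis, that not every lab sees the same loss, and that using it in three dimensions presumes comparable shrinkage along each axis. She can test it by photographing new embryos under liquid, identically posed, before fixation, afterwards and following the scan. Mean processed centroid size over mean fresh centroid size then becomes her divisor.

The correction does nothing for shape. Moving to formaldehyde plus glutaraldehyde should limit shrinkage to roughly 2–8%, although she would still need to look for deformation from scanning in air.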